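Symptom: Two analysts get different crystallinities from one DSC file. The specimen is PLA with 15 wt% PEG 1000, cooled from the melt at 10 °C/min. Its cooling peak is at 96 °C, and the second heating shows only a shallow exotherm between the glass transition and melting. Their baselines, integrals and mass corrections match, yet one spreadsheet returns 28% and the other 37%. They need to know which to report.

Likely cause: The higher result uses the α′ reference enthalpy. Both the low peak and the exotherm invite that choice, but this formulation crystallizes as α on cooling. The exotherm comes from a little α′ that accumulates during the second heating without a peak of its own.

Fix: Inspect both denominators. For cooling, use 45.7 + 0.74T − 0.0011T² J/g (T in °C), taking the largest ratio of integrated heat per gram of PLA to this value. Reserve the α′ enthalpy, 24.8 J/g lower, for crystals added on reheating. Verify unfamiliar PLA grades by diffraction before reheating.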